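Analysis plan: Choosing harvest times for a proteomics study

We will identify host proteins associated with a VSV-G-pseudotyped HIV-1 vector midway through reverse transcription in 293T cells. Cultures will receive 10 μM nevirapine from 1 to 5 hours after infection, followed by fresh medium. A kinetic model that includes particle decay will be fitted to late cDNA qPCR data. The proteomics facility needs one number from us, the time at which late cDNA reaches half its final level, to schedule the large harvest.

The harvest time depends above all on when synthesis resumes. Although nevirapine binds reversibly, cDNA synthesis in this system stays suppressed after such a pulse is ended by a medium exchange. A model with an immediate restart overestimates recovery even when it allows for decay, so it could lead us to harvest complexes that are still stalled. We will therefore establish recovery before fitting.

1. We will prepare pulsed cultures given one medium change, pulsed cultures given several washes, untreated cultures and cultures kept in drug. The reason for the suppression has not been identified, but carryover deserves testing because 10 μM is around 100 times the inhibition constant.

2. We will measure late cDNA by qPCR in all four arms at 0, 2 and 4 hours after removal, expressed as copies per cell.

3. We will judge restart by when each pulsed arm begins rising away from the continuously treated arm, with the untreated arm showing normal synthesis. Final yield will not be the criterion, because decay may lower it even when synthesis resumes at once.

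4. If both pulsed arms restart promptly, we will retain the single change. If only the washed arm does, every later culture will be washed.

5. If neither does, we will try a lower dose or shorter pulse and repeat the check, since neither is proven to hasten recovery. Any lower dose must still block adequately. We will assay both early and late products for this, as inhibition depends on dose and affects late products more.

6. If the model overshoots measured recovery, we will try adding a lag or a fraction of particles that never restarts. These are tentative corrections, so we will retain one only if it predicts a pulse schedule withheld from fitting.

We will book the harvest only after a protocol shows a prompt restart, using the half-maximal time from a full time course under that protocol.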